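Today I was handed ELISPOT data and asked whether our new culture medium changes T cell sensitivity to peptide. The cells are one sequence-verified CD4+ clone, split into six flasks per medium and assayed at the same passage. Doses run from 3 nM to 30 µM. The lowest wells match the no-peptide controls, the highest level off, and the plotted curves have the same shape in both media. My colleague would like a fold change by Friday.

These counts arise as rising peptide pushes more cells past their threshold for secretion, so the midpoint tells me about the typical responding cell. I need to decide whether that is the cell I care about.

In a polyclonal line it might not be. A few high-avidity clones could produce a low-dose tail and leave EC50 almost untouched. There I would dilute to around 10 pM, compare the last doses above background, and make sure response size was not responsible.

These flasks, though, all contain the same clone. Neither medium can have favored a rare clone with a better receptor, because there was none to favor. The matching shapes agree with that, and the doses already cover baseline and plateau.

I will therefore fit one sigmoid per flask, look over the residuals, and compare log EC50 between media with flasks as replicates. Back-transforming the difference and its confidence interval gives the fold change my colleague wants. The existing plates are enough.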